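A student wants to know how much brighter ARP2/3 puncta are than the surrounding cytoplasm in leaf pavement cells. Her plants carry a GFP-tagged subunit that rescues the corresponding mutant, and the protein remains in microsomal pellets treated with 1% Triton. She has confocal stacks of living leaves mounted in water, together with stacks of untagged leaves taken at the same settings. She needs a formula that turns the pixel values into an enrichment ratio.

Begin with what produces a pixel value. For a linear, unsaturated detector, the intensity at position x is approximately

I(x) = B + k × r(x) × C(x).

Here B is background, k is the signal per unit of tagged protein, C is its concentration in life averaged over the focal volume, and r is the fraction that survives sample preparation.

In immunostaining, r can be well below one and may vary across the cell. Detergent can remove ARP2/3 from aldehyde-fixed leaves despite its resistance to Triton in microsomes. That is why such samples are crosslinked with MBS before and during fixation.

These leaves were alive and mounted in water. Nothing was fixed or permeabilized, so r equals one and no crosslinking is called for. Subtracting B and dividing the punctum value by the nearby diffuse value cancels k, which leaves the usual ratio:

E = (punctum intensity − B) / (diffuse intensity − B).

She can apply it to the stacks she already has.

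1. She should exclude damaged cells, saturated puncta and puncta blurred by movement.
2. She should estimate B from the cytoplasm of untagged leaves at a similar depth, which accounts for both detector offset and autofluorescence.
3. She should outline puncta by one consistent rule and record each mean intensity in its sharpest plane.
4. She should measure adjacent cytoplasm in that plane, avoiding the vacuole, nucleus and chloroplasts. Staying close keeps k nearly constant.
5. She should calculate E for each punctum, take a median for each plant, and report the variation among plants.

The result describes enrichment at the resolution of the microscope. Very small puncta and very thin cytoplasm both underfill the focal volume, so she should report E as a fluorescence ratio.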